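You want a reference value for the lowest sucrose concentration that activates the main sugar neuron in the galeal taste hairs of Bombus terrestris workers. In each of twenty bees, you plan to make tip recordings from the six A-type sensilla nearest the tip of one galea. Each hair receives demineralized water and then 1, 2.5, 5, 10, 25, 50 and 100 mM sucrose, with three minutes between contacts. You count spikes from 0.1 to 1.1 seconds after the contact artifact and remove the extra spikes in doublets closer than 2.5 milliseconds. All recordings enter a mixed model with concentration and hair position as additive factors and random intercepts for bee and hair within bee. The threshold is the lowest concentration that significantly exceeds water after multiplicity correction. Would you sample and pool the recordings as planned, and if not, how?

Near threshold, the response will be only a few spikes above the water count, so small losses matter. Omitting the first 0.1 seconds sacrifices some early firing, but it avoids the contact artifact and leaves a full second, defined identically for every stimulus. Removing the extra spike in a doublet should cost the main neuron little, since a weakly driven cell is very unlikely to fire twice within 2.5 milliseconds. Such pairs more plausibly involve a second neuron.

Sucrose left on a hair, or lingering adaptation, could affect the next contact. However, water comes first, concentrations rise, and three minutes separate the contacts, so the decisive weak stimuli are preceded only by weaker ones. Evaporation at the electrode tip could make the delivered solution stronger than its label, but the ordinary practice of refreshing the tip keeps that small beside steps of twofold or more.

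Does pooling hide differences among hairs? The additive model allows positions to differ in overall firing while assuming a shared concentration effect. Nothing in the hairs' shared type would warn me against that, but measurements indicate that they differ in an awkward way. The three farther from the tip fire more to water alone, with spikes that sorting does not separate from the main sugar neuron's. That firing is also not a fixed baseline, since a nonstimulating sugar such as lactose suppresses it beyond about 10 mM.

Sucrose may suppress it too. If a hair gained five sugar spikes while losing five water spikes, its contrast with water would be zero although it was detecting sugar. A position term cannot repair a background that changes with concentration, and more bees would only estimate the misleading contrast more precisely. Pooling all six therefore risks too high a threshold, though I cannot say by how much.

Because this knowledge comes from a narrow range of bees, I would begin by confirming the water responses of the six positions in a few of my own workers. I would then run the sucrose series on only the three hairs nearest the tip in each of the twenty bees, and leave hairs 4 to 6 out of the threshold model entirely.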